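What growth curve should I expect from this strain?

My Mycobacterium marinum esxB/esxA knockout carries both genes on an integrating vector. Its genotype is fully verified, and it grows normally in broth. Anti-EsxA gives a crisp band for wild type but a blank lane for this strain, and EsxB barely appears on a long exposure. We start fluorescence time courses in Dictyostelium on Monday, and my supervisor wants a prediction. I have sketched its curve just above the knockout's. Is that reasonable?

Draw it near wild type instead. Very little EsxA seems to support growth, and a blot that easily detects wild type can miss that amount. Your sketch could be wrong by nearly the whole gap between the controls.

The evidence is limited and some clones may fail, so check yours beside both controls in at least three independent infections with similar starting loads. Using fluorescence fold changes at a time fixed beforehand, calculate (complement − knockout)/(wild type − knockout). Values consistently near one establish rescue, even if that lane stays blank.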